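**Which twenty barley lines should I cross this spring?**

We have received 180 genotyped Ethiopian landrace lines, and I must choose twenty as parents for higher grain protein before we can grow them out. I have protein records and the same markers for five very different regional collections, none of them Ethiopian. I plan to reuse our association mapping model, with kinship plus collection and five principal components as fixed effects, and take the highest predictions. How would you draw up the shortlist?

**Best answer**

Remove collection and the principal components from the fixed effects, leaving only the intercept. Your shortlist depends on the order within a population the model has never seen, and those terms can spoil that order. A collection factor absorbs contrasts that may reveal the effects of alleles segregating in your new lines, and it usually brings a modest loss. Component slopes escape shrinkage and occasionally wreck predictions for distant material.

Correct protein for field design without erasing genetic differences between collections. Then fit y = μ + u + e, where u has covariance Gσ² and G is the genomic relationship matrix for all lines, old and new. Take the twenty Ethiopian lines with the highest predicted u.

Not every group finds this penalty, so check before crossing. Hold out each recorded collection whole, and compare the models' correlations with protein inside it, including their worst cases. Change models only for consistent gains. Random cross-validation can show a misleading tie.

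Finally, if little Ethiopian kinship with the training lines survives subtracting the leading components from G, regard the shortlist as provisional.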